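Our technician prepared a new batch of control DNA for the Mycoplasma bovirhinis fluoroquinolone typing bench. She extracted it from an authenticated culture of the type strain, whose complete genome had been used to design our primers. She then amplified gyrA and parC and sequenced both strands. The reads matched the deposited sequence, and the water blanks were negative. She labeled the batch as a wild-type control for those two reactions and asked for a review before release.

Release the batch. A wild-type parC read needs further work when it comes from an uncharacterized field isolate, which may carry a Ser80 substitution in the divergent homolog parC′ that type-strain primers miss. This DNA comes from the type strain itself, so its gene content is known and the primers fit the intended targets. The two reactions answer exactly the question she asked. Matching reads on both strands, together with clean blanks, support her label. File the traces with the batch record and aliquot the DNA as usual.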